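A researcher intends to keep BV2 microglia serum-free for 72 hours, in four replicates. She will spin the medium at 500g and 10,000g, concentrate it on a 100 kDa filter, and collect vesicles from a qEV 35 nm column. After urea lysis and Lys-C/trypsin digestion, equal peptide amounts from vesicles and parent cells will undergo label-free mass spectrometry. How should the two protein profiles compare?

If this experiment gave a misleading vesicle proteome despite four consistent replicates, the likeliest source would be the culture itself. Some BV2 cells will die during 72 hours without serum, and their small membrane fragments could survive the 10,000g spin, stay above the filter and elute with the vesicles. Loading equal peptide amounts would not expose this.

For the two profiles to converge, however, debris would have to dominate the preparation and also represent the whole cell. The spins remove corpses, nuclei, most mitochondria and large apoptotic bodies, while the filter and column remove most released soluble protein. What survives is a narrow selection of small membranes and large complexes. Because vesicle yields are low, even modest death could contribute detectable endoplasmic reticulum, histone and ribosomal proteins, but erasing the vesicle signature would probably take extensive death. Viability at harvest and the relative abundance of calnexin and cytochrome c would show whether that had happened.

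The profiles should therefore overlap substantially in protein identity but differ clearly in abundance, with replicates clustering by sample type. The vesicles should yield fewer identifications and be enriched in CD9, CD81, CD63, ALIX, TSG101, syntenin, integrins and other plasma membrane or endosomal proteins. Mitochondrial, endoplasmic reticulum, Golgi and most nuclear proteins should be relatively depleted, while actin, glycolytic enzymes and chaperones appear in both. These differences describe shares of total protein in serum-starved cells and their vesicles, and an unexpected individual hit would need confirmation as true cargo.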